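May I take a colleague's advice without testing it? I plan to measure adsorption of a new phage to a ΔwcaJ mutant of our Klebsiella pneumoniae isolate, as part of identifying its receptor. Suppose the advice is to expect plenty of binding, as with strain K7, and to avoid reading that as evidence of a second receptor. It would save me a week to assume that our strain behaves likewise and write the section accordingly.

No, you need the check. The caution is sound, but the prediction may not transfer, because ΔwcaJ results are inconsistent across laboratories.

K7 cells lacking wcaJ look rough and give no GH-K3 plaques, yet they retain polysaccharide above 250 kDa and bind most of that phage in an hour. Cells lacking GT-2 look the same and bind under a tenth. Even there, it is unsettled whether the polymer is capsule or whether the phage attaches to it. Exposed OmpC or LPS could be responsible.

Assay your ΔwcaJ alongside another capsule mutant at 37°C, with 2 × 10⁹ CFU/ml and a multiplicity of 0.01. Take 10- and 60-minute samples, since the longer wait can roughly double a slow binder's reading. Include a no-cell control and a wild-type sample taken before lysis.

If only the wild type binds, write that adsorption depends on capsule. If a mutant binds, compare its polysaccharide with the wild type's on an alcian blue gel, and try a capsule-specific depolymerase first if large material shows. Spend the week before writing the section.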